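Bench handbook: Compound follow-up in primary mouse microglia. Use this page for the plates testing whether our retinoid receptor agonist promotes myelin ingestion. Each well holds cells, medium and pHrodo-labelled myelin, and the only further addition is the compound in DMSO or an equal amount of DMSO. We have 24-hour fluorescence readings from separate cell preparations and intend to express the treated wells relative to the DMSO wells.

1. Identify what the reference wells contain, because they define the baseline. When the reference is an isotype IgM, it can suppress uptake and create an apparent gain. These wells contain only matched solvent, so the intended comparison already measures change from vehicle.
2. Divide compound signal by DMSO signal within each preparation after subtracting background, because basal uptake varies between preparations.
3. Build a confidence interval from the log ratios of three or more preparations to capture that variation. Call uptake increased if the back-transformed lower limit exceeds 1.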